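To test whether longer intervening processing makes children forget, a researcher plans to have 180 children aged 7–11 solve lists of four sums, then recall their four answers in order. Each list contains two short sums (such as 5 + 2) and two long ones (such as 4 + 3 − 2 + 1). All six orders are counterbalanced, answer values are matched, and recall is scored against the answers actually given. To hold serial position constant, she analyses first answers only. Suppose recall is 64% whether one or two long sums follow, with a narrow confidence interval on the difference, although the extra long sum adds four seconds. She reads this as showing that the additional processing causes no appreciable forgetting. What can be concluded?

A first answer has to be produced, stored, held through three more sums and then recalled. Arithmetic errors at the start will not masquerade as forgetting, because recall is scored against what the child said. Matching the values removes differences in how memorable the numbers are. At the other end, 64% is well clear of floor and ceiling, and the narrow interval rules out a large difference hidden by noise.

But consider where that answer came from in each condition. Every list has exactly two long sums. If two long sums follow, the first sum must have been short. If only one follows, the first must have been long. She is therefore comparing the answer to a short sum held for longer with the answer to a long sum held more briefly. Counterbalancing cannot separate these, because the link holds in all six orders.

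That would be harmless if both kinds of sum left equally good memories, but nothing here establishes that. A child solving 5 + 2 produces just 7. A child solving 4 + 3 − 2 + 1 produces 7, then 5, then 6, and either running total could later be recalled in place of the answer. The harder sum might also leave less attention for storing its result. If that cost eight percentage points, and the extra four seconds of later processing also cost eight, recall would be identical despite real forgetting. Those figures are only illustrative, and greater effort could even strengthen a memory, but the result fits cancellation as well as it fits two absent effects.

Could the existing data settle it? Running totals appearing among the recall errors would suggest interference, without measuring its full cost. Later positions allow her to match the target sum's length, but then changing what follows also changes what precedes it.

She can conclude that these two combinations of initial sum and subsequent processing give similar recall, but not that the additional processing causes no appreciable forgetting. To test that, she should drop the requirement for two sums of each kind, and vary the number of long sums that follow while keeping the first sum the same.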